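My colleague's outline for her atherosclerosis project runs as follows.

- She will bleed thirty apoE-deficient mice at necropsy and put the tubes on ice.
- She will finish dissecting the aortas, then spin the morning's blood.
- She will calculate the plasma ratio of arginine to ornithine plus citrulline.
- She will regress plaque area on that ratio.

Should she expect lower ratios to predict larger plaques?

Most people would fit the regression straight away, but these ratios could mislead. Some mouse blood iced for around two hours yields arginine below 20 µM and ornithine above 150 µM, probably owing to the wait. Both changes shrink the ratio, which could hide or create a correlation.

She should centrifuge EDTA blood immediately, quick-freeze the plasma and store it at −80°C before dissecting. Any unavoidable delay needs testing first on immediately processed and held halves of several draws. She should accept it only if each pair's ratios differ little beside the differences she seeks.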